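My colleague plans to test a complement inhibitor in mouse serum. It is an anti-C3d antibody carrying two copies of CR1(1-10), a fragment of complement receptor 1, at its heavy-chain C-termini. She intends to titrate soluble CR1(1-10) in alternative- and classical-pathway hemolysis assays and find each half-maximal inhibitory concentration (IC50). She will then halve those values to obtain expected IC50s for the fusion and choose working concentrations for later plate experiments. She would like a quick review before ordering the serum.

Most people would begin as she does, by counting two inhibitor units and expecting twice the potency. In human serum, that fails for two-unit fusions built on the antibody 3d8b with a flexible linker. They are roughly 6 to 12 times as potent per mole as the soluble monomer in alternative-pathway assays, so halving the IC50 underestimates their potency about three- to sixfold. In classical-pathway assays they remain potent inhibitors, but that large gain is missing. Swapping her factor of two for a factor of ten would just make the opposite error there.

This is an in vitro pattern in human serum, and it isn't established that it carries over to mouse serum. She should therefore measure the fusion directly, as follows.

1. Express both stocks in moles of intact protein, counting each antibody with its two units as one molecule.
2. Titrate the fusion beside the monomer in the alternative-pathway assay, with the same mouse serum pool, serum concentration, buffer and incubation for both. Make the series wide enough to cover full and negligible inhibition.
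3. Repeat the paired titration in the classical-pathway assay. Its conditions can differ from those of the first assay, provided that the two proteins are treated alike.
4. Fit the four curves and read off their IC50s.
5. For each pathway, calculate the gain as monomer IC50 divided by fusion IC50.
6. Compare the two gains. This comparison tells her whether one multiplier could describe her protein in mouse serum.

If the gains differ, whatever the cause, the first thing to try is giving each pathway its own potency expectation, based on its own measured ratio. My recommendation is that she order enough serum for four curves and choose her working concentrations pathway by pathway once she has them.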